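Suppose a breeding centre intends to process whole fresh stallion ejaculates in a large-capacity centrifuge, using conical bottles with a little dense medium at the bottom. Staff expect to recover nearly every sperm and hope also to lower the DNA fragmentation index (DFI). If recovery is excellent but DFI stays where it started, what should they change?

**Cause.** A cushion that catches nearly everything also catches the damaged cells. Dead and fragmented stallion sperm float on 40% iodixanol just as good sperm do. Separation calls for 30%, which is denser than most good sperm and lighter than most damaged ones.

**Correction.** Start with a portion in a 15 ml tube. Double the volume of gel-free semen with warm extender, then double it again with 60% iodixanol. Lay 2 ml on 2 ml of 40%, and overlay 2 ml of 20%. Give it 1,000 × g for 20 minutes at room temperature, remove the surface material and recover the 20%/30% interface. DFI should drop to about a third of its starting value. Recovery will be a little above half, or around a fifth when fragmentation is high.

**Scaling up.** Those expectations apply to portions, so whole ejaculates need checking. Build the same layers in a bottle and measure count, viability and DFI in all bands against the starting semen. Use the small tubes for selection until the bottles show adequate separation and yield.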